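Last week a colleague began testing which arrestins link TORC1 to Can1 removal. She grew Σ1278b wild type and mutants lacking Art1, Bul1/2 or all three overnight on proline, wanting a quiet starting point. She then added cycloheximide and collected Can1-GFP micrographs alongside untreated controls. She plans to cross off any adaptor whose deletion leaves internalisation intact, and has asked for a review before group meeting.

Internal Can1 fluorescence builds up through routes that vary with the nitrogen source. On proline, cycloheximide appears to need neither Art1 nor Bul1/2, so she could wrongly cross off all three. That behaviour rests on little evidence, and running both media will let her check it. She should regrow the panel on 10 mM ammonium sulfate, excluding the substrates arginine, lysine and histidine, and give 50 µg/mL cycloheximide for three hours. TORC1 still responds, and internalisation should now require Bul1/2. If she keeps proline, she should stimulate with ammonium and block recycling with ypt6Δ.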